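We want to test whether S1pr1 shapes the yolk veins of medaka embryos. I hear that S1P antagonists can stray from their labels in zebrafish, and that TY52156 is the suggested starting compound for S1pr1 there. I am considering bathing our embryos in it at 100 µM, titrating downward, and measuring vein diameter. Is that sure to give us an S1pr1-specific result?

Most people would first reach for VPC23019 because its label includes S1pr1, and they would risk blaming the wrong receptor. In zebrafish embryos, 50 µM appears to rescue overexpression of S1pr1, S1pr2, S1pr3a and S1pr5a alike, whereas 100 µM TY52156 rescues only S1pr1.

Your choice is sensible, but no, it is not sure to work. Those unexplained profiles come from zebrafish at particular doses. In medaka they warn that the label may fail, without telling you what the drug will block. Titration alone cannot identify a target.

Make a verified medaka s1pr1 knockout, then measure veins in knockouts and controls exposed to vehicle or 1, 10, 30 or 100 µM TY52156. Drug effects in the knockout suggest other targets or incomplete editing. If only the knockout changes the veins, try fresh drug or injection, followed by a different compound. If the drug reproduces the knockout and adds nothing, attribute the effect to S1pr1 and use the lowest dose that works.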